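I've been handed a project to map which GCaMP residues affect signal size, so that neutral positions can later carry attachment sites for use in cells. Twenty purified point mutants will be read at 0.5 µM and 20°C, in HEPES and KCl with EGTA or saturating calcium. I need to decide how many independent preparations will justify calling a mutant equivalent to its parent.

Before calculating power, I should ask where that equivalence would hold. I'd be certifying that something doesn't matter from a single stripped-down condition. A property that counts only under pressure will seem unimportant without that pressure, however often I measure it.

I remember that fatty livers in cholesterol-fed zebrafish larvae darken reliably only after about two days without food, possibly as fat moves in from elsewhere. Scoring more fed larvae would just give a more precise undercount.

The pressure missing from my wells is magnesium, which calmodulin will meet in any cytosol. A residue governing sensitivity to it could go onto my map as neutral, and we'd build on that mistake.

At millimolar levels, Mg²⁺ can make calcium-free GCaMP several times brighter while leaving saturated GCaMP unchanged, and one substitution can strongly alter this. So every preparation needs four conditions: calcium-free and saturated, each with and without 1 mM free Mg²⁺, corrected for chelation. I'll pilot three preparations and calculate the final number from the scatter in mutant-to-parent fold change with magnesium. I'll shortlist a position as neutral only if equivalence holds there, and also at 0.5 and 2 mM.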